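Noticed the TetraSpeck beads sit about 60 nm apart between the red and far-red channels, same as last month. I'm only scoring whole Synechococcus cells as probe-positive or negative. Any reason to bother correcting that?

No, you can leave it. A Synechococcus cell is about 1 µm across, so 60 nm is roughly 6% of its width and well below the optical resolution in those channels. That's an ordinary chromatic offset, and seeing the same value as last month suggests the alignment is stable. It would only matter if you started measuring distances or colocalization between spots inside cells.

If you outline cells in one channel and measure in the other, a pixel of margin on the mask will cover it. Your calls depend much more on pigment autofluorescence, so set the positive threshold from a matched no-probe or nonsense-probe sample imaged at the same settings. Note the offset in your log and carry on scoring.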